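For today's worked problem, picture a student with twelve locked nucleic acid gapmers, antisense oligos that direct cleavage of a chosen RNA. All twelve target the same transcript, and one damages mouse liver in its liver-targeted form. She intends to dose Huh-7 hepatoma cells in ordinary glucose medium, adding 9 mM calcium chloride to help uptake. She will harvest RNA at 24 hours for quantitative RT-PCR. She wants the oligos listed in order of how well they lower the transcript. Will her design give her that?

Yes, it will. Some of you will hesitate over the medium, so let us recall when it causes trouble. In Huh-7 cells dosed with the help of calcium, one gapmer whose liver-targeted form is hepatotoxic in mice produces much less cell death in glucose than in galactose. At 2 µM, its toxicity appears at around two days, with cell loss by three. Someone judging that oligo's safety from glucose cultures alone would underestimate the harm.

Now look at what our student is measuring. She wants target RNA at 24 hours, and she wants it to rank activity. Calcium-enriched glucose medium is suitable for exactly that job in these cells. Her answer does not depend on whether an injured cell eventually dies, so she has no reason to change the sugar or add a second medium.

Here is how she proceeds. First, she seeds equal numbers of cells in replicate wells, including wells that will receive no oligo.

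Second, she gives all twelve gapmers at the same concentrations in glucose medium with 9 mM calcium chloride. The untreated wells get that calcium too, so that the oligo is the only difference.

Third, she harvests everything at 24 hours and measures the target alongside a stable reference transcript.

Fourth, she subtracts the reference's threshold cycle from the target's to get ΔCt for each sample. Subtracting the mean untreated ΔCt then gives ΔΔCt. With efficient amplification, the fraction of RNA remaining is two raised to the power of minus ΔΔCt.

Finally, she compares the oligos at matched concentrations, placing the one that leaves the least RNA at the top. That is the activity ranking she asked for, and she should run the experiment as designed.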